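How can a disabled enzyme still stop yeast from growing? With certain potent enzymes, the normal and active-site mutant versions both block growth when strongly expressed, as though catalysis were irrelevant. The mutant probably works faintly, and abundance makes up the difference. With expression turned low, only the normal version inhibits.

The general point is that a large loss of activity can leave an effect intact, if there was activity to spare.

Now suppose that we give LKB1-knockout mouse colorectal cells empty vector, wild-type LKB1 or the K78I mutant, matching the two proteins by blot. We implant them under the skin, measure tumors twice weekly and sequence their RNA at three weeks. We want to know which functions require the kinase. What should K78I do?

Again, an active-site substitution is standing in for no activity, so any undemanding response may survive it. K78I corresponds to the yeast mutant, although here we compare phenotypes instead of expression levels. Those that survive would be misfiled as scaffolding.

Which ones survive has to be learned by experiment. K78I reportedly retains roughly 10% activity. Expect tumors that grow like the knockout, yet transcribe much like wild type, probably because growth control needs more activity. Add a fourth group carrying inactive D194A at the same protein level, and score each phenotype separately. Its transcription should resemble the knockout's. Rescue by K78I without rescue by D194A points to a low requirement for kinase activity.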